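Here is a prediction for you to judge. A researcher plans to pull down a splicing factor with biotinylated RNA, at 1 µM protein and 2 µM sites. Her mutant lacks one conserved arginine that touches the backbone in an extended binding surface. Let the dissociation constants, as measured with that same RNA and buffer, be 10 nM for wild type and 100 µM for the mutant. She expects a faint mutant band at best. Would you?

Given only the structure, I would first guess a strong band, since removing one contact among many can barely alter a micromolar pulldown. Different groups get different answers there, so you would check. But she has affinities for her own conditions. The bound fraction is [S − sqrt(S² − 4PR)] / (2P), where P is total protein, R is total sites and S = P + R + Kd. That gives 99% for wild type and about 2% for the mutant, before any washing. She should run both beside RNA-free beads and expect the faint band.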